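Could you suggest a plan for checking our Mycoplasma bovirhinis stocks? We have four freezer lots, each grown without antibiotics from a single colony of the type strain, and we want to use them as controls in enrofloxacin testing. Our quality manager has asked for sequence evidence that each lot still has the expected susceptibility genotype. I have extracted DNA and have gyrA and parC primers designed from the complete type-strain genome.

Your existing primers will do the job. Extra reactions matter for field isolates, which often carry the divergent homolog parC′ and can have a Ser80 substitution there that ordinary parC primers miss. Your lots descend from the very strain whose complete genome supplied the primers, so that concern does not apply. Amplify gyrA and parC from each lot alongside a water blank, and sequence both strands. Compare them with the reference, particularly at GyrA 83 and ParC 80 in Escherichia coli numbering, and accept matching reads as confirmation.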